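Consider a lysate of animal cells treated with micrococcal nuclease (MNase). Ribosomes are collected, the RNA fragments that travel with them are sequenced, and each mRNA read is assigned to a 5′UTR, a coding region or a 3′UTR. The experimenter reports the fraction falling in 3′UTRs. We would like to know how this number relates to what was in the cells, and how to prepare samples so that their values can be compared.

A fragment is counted only if it survives digestion. As a simple model, let U and C be the starting amounts of protected 3′UTR and other mRNA fragments, lost at rates a and b under an effective digestion D. The observed share is

f = U·exp(−aD) / [U·exp(−aD) + C·exp(−bD)],

so f/(1 − f) = (U/C)·exp[−(a − b)D].

Because 3′UTR footprints are more easily digested, a exceeds b, and more enzyme or time lowers f.

Now add salt. Treating it as a wash assumes that it reduces U, but these fragments tolerate 350 mM. If salt instead slows MNase, which is plausible but unproven, D falls and f rises. Hence expect a larger share at 350 mM than at 100 mM for equal units.

It follows that samples are comparable only at matched D. Split a lysate, titrate MNase at each salt, and match digestion by gradients, footprint lengths and 18S rRNA share. Then compare f. A vanishing difference points to enzyme activity. Run this check yourself, since the effect has not been consistent across laboratories.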